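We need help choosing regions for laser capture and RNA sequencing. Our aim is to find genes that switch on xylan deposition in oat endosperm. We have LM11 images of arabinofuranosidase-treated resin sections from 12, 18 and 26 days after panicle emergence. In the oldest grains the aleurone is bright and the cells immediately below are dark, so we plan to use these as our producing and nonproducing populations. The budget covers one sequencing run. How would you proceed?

Recheck the map before spending that budget, because your nonproducing cells probably have xylan in their walls. At this stage, three to four layers below the oat aleurone remain nearly invisible to LM11 after arabinofuranosidase, yet stain strongly following NaOH. The likely barrier is acetylation, which the enzyme cannot remove. You could end up comparing two xylan-containing tissues and attributing their many differences to a switch that is not there.

1. Return to the blocks for all three ages and cut serial sections. Masking can change with development, so each age needs its own comparison.
2. Swell the walls for 30 minutes with 2 M urea, followed by thorough PBS washes.
3. Establish an alkali treatment. Use 0.1 M NaOH at room temperature for 30–60 minutes as a first guess, then adjust both variables. Adopt the least severe condition beyond which labeling stops improving, with the tissue still whole and attached.
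4. Process neighbors with arabinofuranosidase, with plain buffer and, ideally, with lichenase to test for obstruction by mixed-linkage glucan.
5. Restore neutral pH with about three five-minute PBS washes, and block for half an hour in 1% BSA in PBS.
6. Incubate in LM11 diluted in blocker for an hour or more at room temperature, continue overnight at 4 °C, and detect as before.
7. Verify on unmasked tissue that signal is lost both after xylanase and after preincubating LM11 with wheat arabinoxylan.
8. Compare each proposed capture region under identical imaging conditions. Distrust remaining blanks if maternal tissues are faint or sugar analysis shows substantial xylan there.

Choose your populations from the alkali series. If both regions are positive, compare the same tissue before and after xylan first appears, which may be considerably earlier than your present images imply. This guidance rests on qualitative imaging, so do not use fluorescence intensity as a measure of xylan to correlate with expression.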